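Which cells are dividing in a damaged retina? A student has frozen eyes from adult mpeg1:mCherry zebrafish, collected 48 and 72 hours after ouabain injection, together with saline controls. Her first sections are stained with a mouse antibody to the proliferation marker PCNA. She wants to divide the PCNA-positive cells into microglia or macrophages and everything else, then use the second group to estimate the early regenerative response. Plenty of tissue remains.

**1. Can she assign every PCNA-positive cell without mCherry to the non-immune group?**

No. Although the transgene marks essentially all leukocytes in control retina, many apparent macrophages lack it at these times. Any of those that express PCNA would be mistaken for regenerative cells, inflating one group while shrinking the other. She should define leukocytes by L-plastin alone. Demanding both L-plastin and mCherry would misclassify the same cells.

**2. How should she obtain the two numbers?**

She should block 5 µm cryosections in 20% goat serum for 30 minutes and incubate overnight with titrated rabbit anti-zebrafish L-plastin alongside her PCNA antibody. Green and far-red secondaries go on for one hour, followed by DAPI.

In three or four non-adjacent sections per fish, she outlines the region between the bases of the outer nuclear and ganglion cell layers, following the edge of dense DAPI where the latter has gone. Each intact nucleus enclosed by L-plastin is a leukocyte, while swallowed pyknotic nuclei are ignored. She then scores PCNA:

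Non-leukocyte PCNA-positive cells = all PCNA-positive cells − those with L-plastin.

Each group is expressed per 100 µm as 100 × count / length in µm along the outer nuclear layer's base, since oedema distorts area. Calling the remainder progenitors requires a marker of its own.

**3. What must she check before calling the leukocytes microglia and macrophages?**

At both times, she needs adjacent sections stained for Mpx and with H&E. Scarce neutrophils and a predominance of irregular cells with vacuoles and debris support that name. If neutrophils are common, she should subtract their contribution or say "leukocytes". These checks do not exclude lymphocytes or establish lineage.

The size of the reporter's shortfall is not established, so she should also record 1 − (double-positive cells / L-plastin-positive cells) at each time. That fraction says nothing about which cells were resident and which were recruited.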